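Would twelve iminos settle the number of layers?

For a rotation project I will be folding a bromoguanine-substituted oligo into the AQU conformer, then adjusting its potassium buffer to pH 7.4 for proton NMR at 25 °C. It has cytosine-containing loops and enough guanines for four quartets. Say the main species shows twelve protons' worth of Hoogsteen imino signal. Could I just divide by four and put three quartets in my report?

No. Twelve is what you should expect from AQU at that pH, even though it has four quartets. The outer quartet beneath the four loop cytosines contributes no imino signal from around pH 6.5 to 8.

To see it, keep the sample you have already folded and take it down to pH 4 in several steps, collecting a spectrum at 25 °C each time. Don't heat and recool it, or you will be comparing different mixtures of conformers.

You are looking for extra imino area while the same fold remains at the same proportion. H8 lines that merely drift or narrow are compatible with that. A fresh set of aromatic lines would suggest refolding and rule out carrying the count back to pH 7.4. You also need to tie the extra signal to quartet guanines, for instance through H1–H8 NOEs assigned with site-specific isotope labels, because loop and tail iminos can emerge in acid.

The four returning protons overlap, so tallying peaks will still leave you short. At the pH of greatest quartet intensity, integrate the main conformer's Hoogsteen iminos (A) and one of its single protons (a), and report A/(4a).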